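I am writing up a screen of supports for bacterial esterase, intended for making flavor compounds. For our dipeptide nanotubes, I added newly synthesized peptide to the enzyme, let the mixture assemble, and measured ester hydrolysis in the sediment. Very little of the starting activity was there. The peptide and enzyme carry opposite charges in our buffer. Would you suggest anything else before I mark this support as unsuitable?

That verdict could blame the tubes for inhibition caused by their loose building blocks. RubisCO suffers this way, though your esterase may differ. Grow enzyme-free tubes from 10–20 mM peptide over three days, ultracentrifuge them (roughly 400,000 g, one hour), and exchange the supernatant for fresh buffer to eliminate leftover monomer. Assay esterase with these tubes, with equally concentrated fresh peptide, and alone. If the tubes spare it, load them for 16–20 hours at 4 °C, repellet, and judge the support by that pellet's activity relative to matched free enzyme.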